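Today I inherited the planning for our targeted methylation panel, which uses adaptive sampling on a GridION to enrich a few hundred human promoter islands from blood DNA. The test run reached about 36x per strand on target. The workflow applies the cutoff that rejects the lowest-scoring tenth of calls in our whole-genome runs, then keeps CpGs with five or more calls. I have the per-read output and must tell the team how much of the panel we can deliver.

Callers tend to hesitate at the same CpGs across reads, and enrichment won't change that. I therefore can't just multiply depth by 0.9 and declare the panel covered. Around a tenth of island sites could disappear, though that figure is poorly established for panels.

I'll count CpGs that reach five calls before the cutoff but miss five afterward, divided by all targeted CpGs, within each promoter class and GC bin. Those that never reached five get their own column. Unmethylated sites seem most vulnerable, so I'll warn that panel averages may run high.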